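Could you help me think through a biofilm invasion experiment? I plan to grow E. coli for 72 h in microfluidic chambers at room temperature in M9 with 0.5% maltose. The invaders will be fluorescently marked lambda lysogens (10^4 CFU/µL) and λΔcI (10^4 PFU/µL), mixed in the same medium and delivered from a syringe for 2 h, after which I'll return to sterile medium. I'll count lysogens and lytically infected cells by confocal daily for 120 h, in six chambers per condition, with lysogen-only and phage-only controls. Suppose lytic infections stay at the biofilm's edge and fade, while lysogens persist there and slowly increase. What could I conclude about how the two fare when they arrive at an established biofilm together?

Let's follow the mixture from the syringe. We have 10^7 cells and 10^7 phage per mL, together for up to two hours. Could the phage kill the lysogens or multiply on them? The resident prophage supplies CI repressor, which also silences incoming λΔcI. That mutant cannot make repressor but still has the operators, so killing and amplification should be negligible.

Adsorption is real, though, because immune cells still take up phage and maltose induces the LamB receptor. With a rough rate constant of 10^-10 to 10^-9 mL per minute, we would lose about 10–70% of free phage by the end, or 5–40% averaged over delivery. Faster adsorption would cost more, so we should call 1:1 the nominal input and titre free phage at both ends of the pulse.

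Would that explain our pattern? A dose reduction of around twofold would mean fewer initial infections. But we do see infections, and each can release tens of progeny, so their failure to spread over five days reflects what happens in the biofilm. The phage-only chambers check this directly: fading there would show that lysogens aren't needed to explain it.

We should also ask what increasing lysogen counts mean. They could reflect growth of the arrivals or some new lysogenization by spontaneously released temperate phage. Either maintains the prophage, so this limits only our claim about mechanism. The lysogen-only chambers show whether λΔcI helps that increase.

We can conclude that, under these conditions, lysogens establish and slowly expand at the periphery, while the virulent phage causes transient edge infections and fails to sustain spread. Neither is shown to invade the interior. Matrix protection is a likely explanation, although this experiment doesn't isolate it, and fading infections don't prove that all viable phage have gone.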